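You purify a complex from bacterial envelopes, find it swamped by wall-binding proteins, and blame the gradient. But look earlier. Lysozyme given to intact cells probably misses some wall, and the surviving scraps carry those proteins along. Digesting after detergent lysis gives a cleaner preparation.

Now take proteins aggregated on beads for mass spectrometry. An overnight, room-temperature digest gives beautifully cleaved peptides, yet finds fewer proteins than a short, hot protocol. The enzyme may never get inside the aggregates. In both examples, the tube holds enzyme and substrate, but that doesn't guarantee that they meet.

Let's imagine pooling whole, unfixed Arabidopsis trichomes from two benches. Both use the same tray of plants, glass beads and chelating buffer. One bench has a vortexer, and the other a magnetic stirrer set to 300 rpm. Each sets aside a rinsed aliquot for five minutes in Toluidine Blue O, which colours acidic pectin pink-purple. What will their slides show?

Notice that one material receives two degrees of rough handling before a brief exposure to a probe. Handling can open routes inward, so the more sheltered sample tends to give the lower reading. Our dye is the enzyme, and the stirred trichome is the intact bacterium or tight aggregate. The vortexed slide will be mostly pink-purple and the stirred one mostly pale. You might announce a difference in pectin between samples from the same plants.

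Injury probably explains the gap, though that is unproven. What we know from observation is that both kinds are pink-purple after an hour, so we needn't heat or dissolve anything. Give stirred trichomes 60 minutes in 0.01% dye, in a closed tube in the dark at room temperature. When you compare samples, release them all with one method, speed and duration, and extend the stain if many cells are still faint.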